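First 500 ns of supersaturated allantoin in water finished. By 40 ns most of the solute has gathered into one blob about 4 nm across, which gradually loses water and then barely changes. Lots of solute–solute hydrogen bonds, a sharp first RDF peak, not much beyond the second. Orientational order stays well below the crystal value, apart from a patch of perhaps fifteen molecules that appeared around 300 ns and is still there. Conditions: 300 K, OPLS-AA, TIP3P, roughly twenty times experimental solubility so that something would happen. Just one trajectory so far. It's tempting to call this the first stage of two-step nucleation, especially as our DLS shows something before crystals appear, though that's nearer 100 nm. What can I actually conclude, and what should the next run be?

You can conclude that this model forms a persistent, largely amorphous aggregate at this concentration. That is compatible with two-step nucleation, but such rapid collapse could equally reflect demixing at extreme supersaturation or an overly sticky force field. The ordered patch may be a nucleus or merely trapped in a glass. Your blob's size is capped by the available solute, so it cannot be identified with the 100 nm DLS signal.

Next, I would simulate an experimental crystal slab in water at 300 K, starting from both undersaturated and supersaturated solutions for 0.5 to 1 µs each. That tests crystal stability and may bracket the model's solubility. If exchange is too slow, use free energy calculations.

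If your OPLS-AA came from LigParGen, first compare its calculated charges with the tabulated ones. For urea they are much stronger and appear to turn the crystal amorphous. Allantoin has urea groups but may not share the problem, so run its bulk crystal for at least 10 ns of anisotropic NPT with each set and check that it stays ordered.

Then follow up:

- Run three to five seeds each at roughly 2, 5, 10 and 20 times solubility. Aggregation near experimental saturation suggests overbinding, so cross-check with GAFF2.
- Enlarge the box at fixed concentration. A blob that scales with it suggests phase separation.
- Restart the patch 10 to 20 times with fresh velocities. Repeated growth with crystal packing would support the two-step interpretation.

Meanwhile, check whether molecules still move within the blob, since persistence means little if everything is frozen. The monomer concentration around it is also revealing: a value below experimental solubility strongly suggests the model is too sticky.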